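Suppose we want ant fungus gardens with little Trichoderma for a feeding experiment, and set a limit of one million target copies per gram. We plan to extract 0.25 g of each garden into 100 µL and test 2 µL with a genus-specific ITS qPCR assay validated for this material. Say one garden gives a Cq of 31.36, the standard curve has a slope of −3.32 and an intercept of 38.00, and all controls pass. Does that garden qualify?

The right calculation follows from how the signal is made.

In paired-end ITS2 sequencing, a genus is counted only when its read pairs survive filtering and merging. Trichoderma reads from ant gardens lose quality partway along and fail those steps, so the count can be zero even when the fungus dominates. Such data need Trimmomatic SLIDINGWINDOW:5:20 before filtering. Our number, however, comes from fluorescence during qPCR. There are no reads to discard, and the ordinary standard curve applies.

1. Begin with N target copies. With amplification efficiency E, each cycle multiplies them by 1 + E, giving N × (1 + E)^c copies after c cycles.

2. Fluorescence crosses the threshold at a fixed amount of product, T. Therefore T = N × (1 + E)^Cq.

3. Take logarithms and rearrange to get Cq = b + m × log10(N), where b is the intercept and m = −1/log10(1 + E). A slope of −3.32 corresponds to doubling in each cycle.

4. Solve for the starting amount, which gives N = 10^((Cq − b)/m).

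5. Insert the supposed reading. The exponent is (31.36 − 38.00)/(−3.32) = 2, so the reaction starts with 100 copies.

6. Scale up to the whole extract. The reaction uses 2 µL out of 100 µL, so the extract holds 100 × 50 = 5,000 copies.

7. Divide by the mass extracted. This gives 5,000/0.25 = 20,000 copies per gram.

8. Compare the result with the limit. Since 1,000,000/20,000 = 50, the garden is fiftyfold below it.

None of these steps depends on base quality or on an overlap between reads. Take the low Trichoderma level at face value and include the garden in the feeding experiment.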